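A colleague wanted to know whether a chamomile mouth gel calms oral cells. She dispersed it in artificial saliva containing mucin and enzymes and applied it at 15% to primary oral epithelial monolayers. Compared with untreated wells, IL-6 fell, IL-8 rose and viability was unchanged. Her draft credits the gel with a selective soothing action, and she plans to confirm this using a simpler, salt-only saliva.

Her saliva alone could explain both shifts, and normal viability does not clear it. Removing the proteins is no cure, since salt-only saliva at 5–20% can increase monolayer IL-8 with dose, up to around 15-fold. She should titrate both recipes without gel, measure both cytokines, and select a recipe, percentage and model whose blank/control ratios stay within preset limits. Three-dimensional tissue may avoid the IL-8 rise, although IL-6 can still fall. Evidence is sparse, so her own blanks must decide. She should then divide gel responses by saliva-matched blanks.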